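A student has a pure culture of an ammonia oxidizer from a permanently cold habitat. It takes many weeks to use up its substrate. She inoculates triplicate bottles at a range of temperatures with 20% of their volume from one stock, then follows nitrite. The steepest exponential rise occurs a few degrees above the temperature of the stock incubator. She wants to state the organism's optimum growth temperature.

**1. Why is the steepest curve insufficient evidence?**

Such an organism can start fastest at a temperature it cannot sustain. An inoculum fraction f permits about log2(1/f) doublings, so her cells have doubled only about 2.3 times. Slowing can emerge later and continue beyond the second passage. This pattern rests on evidence from one strain, so she must check her own.

**2. What should she do next?**

She should take the leading temperature, its neighbors and a stock-temperature control through at least three passages, with identical dilution and nitrite concentration at each transfer. For every bottle, she should record final nitrite and calculate the slope of ln(nitrite) against time during exponential growth. Plotting slope against passage number reveals any decline, and an unclear trend calls for more passages. Her coldest bottles may need about a year.

**3. Which temperature should she report?**

She should exclude any where rate or final nitrite keeps dropping relative to the control. The fastest remaining temperature is the optimum. Activity at the excluded temperatures should be described as transient.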